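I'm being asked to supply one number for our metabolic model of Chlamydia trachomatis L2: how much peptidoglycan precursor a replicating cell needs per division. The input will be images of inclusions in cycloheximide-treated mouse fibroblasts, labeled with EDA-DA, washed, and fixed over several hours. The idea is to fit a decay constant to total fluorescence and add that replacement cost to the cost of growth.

That fit would give me a constant near zero, and I'd be declaring replacement free without evidence. These cultures keep reusable label. Their ring signal vanishes within an hour when the synthesis protein MreB is inhibited, then reappears on washout with no probe supplied, even against excess unlabeled D-Ala-D-Ala. A level trace only tells me net retention.

I'll request a 2-hour pulse of 4 mM EDA-DA, a wash, and side-by-side 1-hour chases with and without 125 µM MP265, scored as total signal per inclusion. Extra treated wells should be washed and fixed after 30 and 60 minutes in plain medium, so that a rebound can expose reusable label in our hands.

I mustn't just substitute the inhibited slope, either. Perhaps it reflects ordinary turnover, but perhaps disabling MreB starts the destruction. I'll list it separately as loss under inhibition, leave normal turnover as an unknown parameter, and give precursor demand across both slow and fast replacement.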